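Anyone measuring a protein's closeness to ribosomes would assume that stalling them harder preserves more signal. Yet strong or prolonged drug treatment can reduce it, probably because the cells react by halting the start of translation.

Similarly, merely replating MC3T3-E1 bone precursor cells switches on a stress signal for hours, possibly through membrane tension as they spread. Untreated controls from that day are therefore already stressed.

In both, living material responds to its preparation, and the response passes for its resting state.

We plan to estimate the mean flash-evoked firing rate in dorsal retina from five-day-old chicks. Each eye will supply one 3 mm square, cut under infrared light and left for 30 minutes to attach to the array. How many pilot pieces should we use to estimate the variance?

Match the parts before choosing a number.

| Case | Handling | Reaction | Error |
|---|---|---|---|
| Ribosomes | Harsh stalling | Probable initiation arrest | Association reads low |
| Bone cells | Replating | Stress signalling | Baseline reads high |
| Retina | Cutting | Spreading depression | Firing reads low |

Spreading depression is a wave of depolarisation that can suppress an entire piece. Affected pieces would lower the mean and add scatter that looks biological. Replated cells can rest for a day, but this preparation responds for hours, so aim at prevention.

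Practical experience, without a controlled comparison, is that corners tend to trigger these waves in chick retina. Replace the squares with rounded pieces 2–3 mm across, cut in high-magnesium Ringer from tissue that has never folded, even if that makes them smaller. Check for a milky front and for stable flash responses, and size the pilot only once this preparation works reliably.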